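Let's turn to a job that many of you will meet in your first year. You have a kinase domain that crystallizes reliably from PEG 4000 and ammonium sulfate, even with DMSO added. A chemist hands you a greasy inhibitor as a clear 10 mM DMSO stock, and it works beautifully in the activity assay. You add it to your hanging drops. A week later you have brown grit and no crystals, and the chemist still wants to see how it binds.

Most people would add less inhibitor, but that risks empty binding sites. Change the solvent first. Diluted DMSO holds greasy compounds poorly, and the resulting precipitate can stop crystal growth. Dissolve the powder at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, then add 0.2 µl per 2 µl drop. Micelles probably keep the compound dispersed. Evidence for this recipe is slim, so run DMSO alongside, and include drops without protein, where grit points to the inhibitor.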